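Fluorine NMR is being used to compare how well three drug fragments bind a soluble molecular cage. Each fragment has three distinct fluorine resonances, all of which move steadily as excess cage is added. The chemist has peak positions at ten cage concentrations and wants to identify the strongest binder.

At cage concentration L, mass action gives the bound fraction f = L/(Kd + L). Rapid exchange makes each fluorine follow δ = δ₀ + Δδmax·f. Sensitivity to Kd therefore scales with Δδmax, and straight curves reveal only Δδmax/Kd. A single poorly responding fluorine can thus misorder fragments.

Inspect individual fits first, then rank by a jointly fitted Kd per fragment, displaying the individual estimates. If large, plateauing shifts disagree, report them separately instead. Accept an order only if it withstands removing each fluorine, and check the winner with another technique.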